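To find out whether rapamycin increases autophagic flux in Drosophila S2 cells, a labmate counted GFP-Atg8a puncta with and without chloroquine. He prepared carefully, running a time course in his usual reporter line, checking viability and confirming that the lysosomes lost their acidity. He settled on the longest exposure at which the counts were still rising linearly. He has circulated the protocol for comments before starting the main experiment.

Every one of these checks was made in cells capable of autophagy, so none shows that the added puncta depend on it. Chloroquine can bring Atg8 proteins onto other membranes, and the reporter can also enter aggregates. Either could produce a linear rise in living cells with neutralized lysosomes.

The protocol needs a matched line with the same reporter and no autophagosome formation, for example an Atg1 knockout. If that line retains substantial autophagy, the following calibration is invalid.

He should run the two lines side by side with chloroquine or vehicle, both with and without rapamycin. Sampling should start early and extend through his proposed exposure, with around 200 cells per group and time drawn from three independent experiments. Viability needs following in both lines. Parallel cultures fed FITC-dextran and TRITC-dextran overnight will show neutralization as a return of green fluorescence.

For each line, condition and time, he should subtract the vehicle mean from the chloroquine mean to get Δ. This keeps the knockout's existing aggregates from being mistaken for a response. The shortest acceptable exposure is the first with impaired lysosomes and a reproducibly positive Δ in the parental line. The longest is set by the onset of a nonzero Δ in the knockout, unless saturation or deterioration comes first.

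That ceiling holds even if inhibition has further to go. He should select one intermediate time for all conditions and verify there that the knockout's confidence interval excludes any effect that would change his verdict on rapamycin. Should the limits cross, he needs a different dose or inhibitor.

The readout is log2(chloroquine mean/vehicle mean) per experiment. Because rapamycin may raise the baseline and so depress this ratio, Δ and both means belong beside it. Protease inhibitors, separately calibrated, provide a cross-check. The estimate remains relative, and the knockout says nothing about whether chloroquine stimulates genuine autophagy.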